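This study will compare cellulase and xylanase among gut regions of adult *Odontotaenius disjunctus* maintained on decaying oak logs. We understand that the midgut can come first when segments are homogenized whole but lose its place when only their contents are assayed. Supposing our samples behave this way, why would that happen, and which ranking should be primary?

The order changes because the wall fraction, meaning tissue and adhering material, accounts for some four-fifths of midgut activity. Removing the walls costs the hindgut far less, leaving its combined contents with about twice the activity of the midgut's.

Why so much stays with the midgut wall is unresolved. The enzymes could act at the epithelium, away from the wood, or they could reach wood in life and simply be missed by gentle collection. Our fractionation will not distinguish these explanations.

We will slit every segment, open the midgut's peritrophic membrane, and recover the contents with their wood particles. Luminal activity will be the sum of the sonicated contents' supernatant and the washed pellet's detergent extract, each assayed at regional pH and expressed per gram of beetle. Anterior and posterior hindgut values will be added within each replicate. The enzymes will be analyzed individually, since the hindgut's advantage is firm for xylanase but less secure for cellulase.

The primary outcome will be the ranking of luminal enzyme capacity, and wall activity will be reported as a separate outcome.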